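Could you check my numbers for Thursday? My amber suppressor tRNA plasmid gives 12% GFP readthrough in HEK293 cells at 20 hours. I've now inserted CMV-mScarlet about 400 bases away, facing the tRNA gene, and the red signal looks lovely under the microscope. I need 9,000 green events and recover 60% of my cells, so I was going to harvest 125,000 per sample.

Plan on 1.25 million for now. Strong Pol II transcription on that plasmid can leave severalfold fewer cells with Pol III-driven readthrough, even when red looks excellent and the remaining green cells are bright. Turning the insert around probably won't fix it.

A tenfold allowance gives 9,000 ÷ (0.012 × 0.6). That allowance is a precaution based on sparse evidence, so first compare the old plasmid, the new one, and the old one plus separate mScarlet at matched copies. Count green among all live cells, and switch to the mixture if it preserves that percentage.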